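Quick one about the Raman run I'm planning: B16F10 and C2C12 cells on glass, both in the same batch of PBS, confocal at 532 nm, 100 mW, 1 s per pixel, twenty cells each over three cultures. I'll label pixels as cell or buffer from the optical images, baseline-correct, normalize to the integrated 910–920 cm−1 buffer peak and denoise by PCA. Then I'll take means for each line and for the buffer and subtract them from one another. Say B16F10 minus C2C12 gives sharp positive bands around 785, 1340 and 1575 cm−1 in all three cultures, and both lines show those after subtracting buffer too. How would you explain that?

Those three bands fit nucleic acids: 785 cm−1 comes from pyrimidine ring breathing with a backbone contribution, while 1340 and 1575 cm−1 come largely from adenine and guanine. Their presence in both lines after buffer subtraction places them in the cells, and agreement across three cultures argues against a stray cell or noise.

With B16F10 I'd naturally wonder about melanin, which scatters near 1380 and 1580 cm−1. But its bands are very broad, it wouldn't give a matching sharp 785 cm−1 peak, and unpigmented C2C12 shows the same set, so it doesn't explain this. Both lines also share the buffer and normalization, and a simple scaling mismatch would lift the strong protein and lipid bands along with these three.

I'd read it as more nucleic acid, DNA and RNA together, in the sampled volume of B16F10 than of C2C12. That would fit a larger share of the mapped cell being nucleus, or a more ribosome-rich cytoplasm.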